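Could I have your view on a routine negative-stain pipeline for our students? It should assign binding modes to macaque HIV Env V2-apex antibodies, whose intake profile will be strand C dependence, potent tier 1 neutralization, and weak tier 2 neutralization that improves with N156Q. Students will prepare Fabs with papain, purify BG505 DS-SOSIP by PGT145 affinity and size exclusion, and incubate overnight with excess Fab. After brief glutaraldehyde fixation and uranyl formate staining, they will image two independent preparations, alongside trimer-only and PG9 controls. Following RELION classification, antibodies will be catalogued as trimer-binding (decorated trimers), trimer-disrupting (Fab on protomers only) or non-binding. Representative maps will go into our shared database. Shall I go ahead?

The intake profile tells me something about which form of Env these antibodies need. Strand C dependence places them at the apex, but potent tier 1 activity with weak tier 2 activity suggests an epitope exposed mainly when Env opens. Improvement with N156Q fits that reading, since losing this glycan can both uncover strand C and loosen the apex.

The antigen preparation selects against that form. BG505 is a tier 2 Env retaining N156, the DS disulfide restrains opening, and PGT145 captures closed trimers while leaving open ones behind. Size exclusion then removes free protomers. An antibody that binds open trimers, or pulls flexible ones apart, could therefore leave this preparation untouched and be catalogued as non-binding. PG9 would not warn me, because it recognises the closed, glycosylated apex. Overnight incubation with excess Fab helps capture transient states, but may not overcome that stabilisation or a strand C sequence mismatch.

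The later steps concern me less. Glutaraldehyde is added after binding, so it is more likely to preserve complexes than mask epitopes. Trimer-only grids will reveal dissociation caused by incubation or staining. Papain digestion sacrifices avidity, but excess Fab partly compensates. Small Fab-protomer complexes can be lost during classification, although students will already be looking for them.

I am fairly confident that the pipeline risks recording a property of this trimer as a property of the antibodies, so I would make two changes before starting. First, I would run a parallel SOSIP without DS, from a strain or N156Q variant the antibodies neutralise well, purified by 2G12 or lectin affinity and size exclusion, with its own trimer-only control. Second, I would make every database assignment specific to the construct, recording bare DS-SOSIP particles as “no binding detected to closed BG505”.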